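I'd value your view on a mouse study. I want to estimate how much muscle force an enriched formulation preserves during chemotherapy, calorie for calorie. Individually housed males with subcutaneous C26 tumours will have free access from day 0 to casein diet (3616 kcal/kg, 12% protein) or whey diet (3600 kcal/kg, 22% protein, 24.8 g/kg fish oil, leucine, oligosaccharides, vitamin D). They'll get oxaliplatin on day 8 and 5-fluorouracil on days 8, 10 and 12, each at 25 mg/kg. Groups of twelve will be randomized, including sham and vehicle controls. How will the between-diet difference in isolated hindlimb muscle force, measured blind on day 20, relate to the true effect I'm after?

Let's start with energy. The diets differ by 16 kcal/kg, about 0.4%, so equal weights eaten give us effectively equal calories.

Could free feeding break that match? Fish oil and extra protein can alter appetite, and both tumour and chemotherapy can suppress it. To shift force appreciably, though, we would probably need a sustained gap between diets of roughly 10% or more. Mice generally regulate energy intake well on diets of similar density, and ours have eight days to adjust before dosing. Both arms then get the same drugs, so those dips should be largely shared. C26 wasting is also driven substantially by inflammation, rather than by reduced eating alone. A large calorie gap is therefore unlikely, and individual housing lets us check it by weighing food and spillage.

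We should expect the day 20 difference to approximate the true calorie-for-calorie effect, with no clear reason to require pair-feeding. We can report cumulative intake alongside force and use the sham and vehicle groups to put the preserved force in context. The estimate belongs to the whole formulation, including its higher protein content, when started before chemotherapy.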